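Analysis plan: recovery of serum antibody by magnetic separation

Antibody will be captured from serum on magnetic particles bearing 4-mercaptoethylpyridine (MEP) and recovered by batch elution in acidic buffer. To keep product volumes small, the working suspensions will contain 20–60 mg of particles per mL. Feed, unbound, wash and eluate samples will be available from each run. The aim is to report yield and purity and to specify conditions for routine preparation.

Acetate strength and particle concentration will be the primary variables. The usual column eluent, 50 mM acetate at pH 4, can leave four fifths or more of the antibody bound in suspensions this dense, and lowering its pH may not help. Stronger acetate buffers better, and its salt may also weaken binding. Evidence is narrow and laboratories disagree, so the choice will be verified on our material.

1. Particles will be loaded and washed in 50 mM Tris-HCl, pH 8, without added salt. Water rinses will be excluded because they may remove antibody.
2. The reference elution will be ten minutes of mixing, fully resuspended at 20 mg/mL, in 0.5 M total acetate (0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4). We expect roughly three quarters of the bound antibody to come off.
3. Matched aliquots will receive 0.05, 0.1, 0.25, 0.5 or 1 M acetate, pH 4, at the intended loading and particle concentration.
4. Release will be calculated as eluted antibody/(feed − unbound − wash antibody), using an antibody-specific assay. Total protein would flatter the stronger buffers, which release more contaminants. Albumin will be assessed by SDS-PAGE.
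5. The weakest buffer meeting the yield target will be selected. Purity may fall to about three quarters at 0.5 M. At 1 M, elution may add no purification, and eluates may precipitate after freezing and thawing.
6. Smaller volumes will be evaluated with the approximation f = 1/(1 + Kc), where f is fractional release and c is particle concentration. K will be fitted for each buffer, starting from 0.017 mL/mg for 0.5 M acetate, which predicts only about half released at 60 mg/mL.
7. Where yield outweighs dilution, a second elution will be added, which should bring release to around nine tenths under reference conditions. Release will be measured again on scale-up, where incomplete resuspension could reduce it.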